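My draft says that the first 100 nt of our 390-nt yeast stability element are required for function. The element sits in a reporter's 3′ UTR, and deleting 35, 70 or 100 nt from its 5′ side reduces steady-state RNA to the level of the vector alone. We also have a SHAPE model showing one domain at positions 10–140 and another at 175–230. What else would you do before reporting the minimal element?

Most people stop after a few dead deletions and label the missing sequence required, which overlooks the damage the remaining sequence can do. Your three constructs all carry a piece of the first domain. That piece might fold onto the active region and silence it, making these three versions of the same artifact.

Build constructs beginning at positions 142, 149 and 156, and another set at 232, 239 and 246. These remove one domain and both domains, respectively. Work out (construct − vector)/(full element − vector) for each, judging activity against the noise in your controls.

If any is reproducibly active, the first 100 nt are dispensable in that setting. Draw the boundary at the shortest active one, preferably backed by active neighbors, and continue inward if the second set works. If all stay inactive, retain your current boundary. How often deeper cuts rescue an element is unknown, and misfolding is only one possible reason.

Finally, map the other end, join both trims in one construct, and verify that it resists the same decay pathway before calling it minimal.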